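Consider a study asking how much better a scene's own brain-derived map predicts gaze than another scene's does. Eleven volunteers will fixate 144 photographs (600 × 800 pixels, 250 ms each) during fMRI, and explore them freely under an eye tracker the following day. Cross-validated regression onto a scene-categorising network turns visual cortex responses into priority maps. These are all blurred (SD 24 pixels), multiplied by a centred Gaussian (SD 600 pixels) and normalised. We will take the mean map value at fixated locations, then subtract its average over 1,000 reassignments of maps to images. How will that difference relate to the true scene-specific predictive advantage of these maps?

The centre weighting is the step that draws attention, because people tend to look near the middle of photographs. A map that favours the middle can therefore predict gaze while carrying no information about the scene, and blurring can raise its score further by forgiving small spatial errors. If we were comparing the raw score with uniform chance, this would matter.

Our baseline, however, uses the same processed maps and the same fixations, changing only their pairing. Every reassigned map has the same blur, Gaussian and normalisation, so the benefit of a general central preference appears in both terms and is removed by the subtraction. To produce a positive difference, the processing would have to favour each map's own scene, and a fixed operation applied to all maps has no way to do that unless the maps already hold scene information. Cross-validation keeps the test scene out of the regression fit, and the 250 ms fixated presentations leave little opportunity for exploratory eye movements to shape the brain responses.

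We therefore expect the difference to estimate the true scene-specific advantage of these maps, apart from sampling error. A thousand reassignments are ample for a stable baseline. We will report the mean difference with its uncertainty across the eleven volunteers, and read a reliably positive value as showing that a scene's own map predicts gaze better than another scene's does.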